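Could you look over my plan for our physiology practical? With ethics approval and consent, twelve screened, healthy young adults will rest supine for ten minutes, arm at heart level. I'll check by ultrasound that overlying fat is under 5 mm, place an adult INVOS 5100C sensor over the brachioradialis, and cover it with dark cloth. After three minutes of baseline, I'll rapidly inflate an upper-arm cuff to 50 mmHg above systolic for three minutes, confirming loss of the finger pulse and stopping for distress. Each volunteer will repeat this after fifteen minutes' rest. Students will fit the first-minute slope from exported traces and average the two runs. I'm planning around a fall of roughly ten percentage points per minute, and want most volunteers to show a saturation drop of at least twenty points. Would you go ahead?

I can check the expected slope by comparing the forearm's oxygen store with its consumption. Haemoglobin and myoglobin together hold very roughly one millilitre of oxygen per hundred grams of muscle when saturated, and resting muscle uses around 0.05 to 0.15 millilitres per minute for that mass. That suggests a fall of about five to fifteen points per minute, so ten is reasonable. A twenty-point drop in three minutes requires an average of just under seven, leaving room for some late slowing.

My main question is whether the monitor runs out of range, since the INVOS reads no lower than 15%. From a baseline of roughly 65 to 75%, your expected fall ends around 35 to 45%. Someone desaturating twice as fast could reach the floor in the third minute, but would already have supplied an intact first-minute slope and exceeded twenty points. The rebound might touch the 95% ceiling, but you are not analysing it. Exported readings arrive about every five or six seconds, giving ten or so points for the fit, which is adequate for a class.

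Could the sensor miss the muscle? Its light samples to a rough depth of one to two centimetres, well beyond fat under five millimetres, and the cloth excludes room light. Its calibration is designed around the brain, so absolute values may differ from other instruments, but a large fall should remain obvious.

Continued arterial inflow would blunt the slope, although rapid inflation to 50 mmHg above systolic and loss of the finger pulse make that unlikely. Reoxygenation and hyperaemia usually settle within about five minutes, so fifteen should make the runs comparable. Three minutes of occlusion is also far shorter than the time needed to injure healthy muscle, and you will stop for distress.

I would go ahead as planned. I am fairly confident that most volunteers will drop at least twenty points, with only a small risk that instrument limits affect either measurement.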